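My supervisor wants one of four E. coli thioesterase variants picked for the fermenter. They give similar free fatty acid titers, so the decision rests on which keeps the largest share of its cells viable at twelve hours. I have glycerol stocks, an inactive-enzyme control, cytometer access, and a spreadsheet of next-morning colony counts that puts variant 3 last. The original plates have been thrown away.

Can I rank from the spreadsheet? I don't think so. Product-stressed cells can go on yielding fresh colonies for about five days, and near-identical constructs need not follow the same schedule. Variant 3 may be mostly dead, or it may be our best survivor and merely slow to restart. I have to replate and follow each count until it levels off.

1. I'll grow independent cultures of all five strains, sample at twelve hours, and measure total cells/mL by cytometry.
2. I'll spread several dilutions on LB without antibiotics and keep them all, because a sparse plate may fill in. Uninoculated plates will stay alongside them to reveal contamination.
3. After a night at 37°C, I'll mark the colonies and record a provisional number.
4. I'll move the plates to room temperature, sleeved against drying, and mark newcomers daily for at least five days. I'll finish only when every strain has gone two consecutive days with none. This step matters most.
5. Using plates with roughly 30–300 final colonies, I'll calculate CFU/mL = colonies / (mL plated × dilution), entering the dilution as a fraction such as 10⁻⁶.
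6. I'll divide by total cells/mL to get the culturable fraction. The control should come near one, and if it doesn't, I'll check my dilutions and cytometry.
7. I'll divide each overnight count by its final count. Only if those ratios are similar could next-morning readings have supported a comparison.

A SYTOX Green stain would be quicker, but cells with intact membranes can still fail to form colonies. I'll report it as an additional measurement.

My recommendation will rest on the final culturable fraction, with time to plateau in its own column, since slowness alone does not predict survival. The five-day estimate rests on limited evidence, so I'll establish the endpoint afresh whenever we change construct or harvest time.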